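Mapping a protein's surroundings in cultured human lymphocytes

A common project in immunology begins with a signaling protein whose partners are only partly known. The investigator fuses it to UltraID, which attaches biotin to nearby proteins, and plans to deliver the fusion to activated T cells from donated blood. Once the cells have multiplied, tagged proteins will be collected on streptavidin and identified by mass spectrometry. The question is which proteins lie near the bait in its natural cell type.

The host cells are expanded primary T cells, and that changes the labeling recipe. UltraID's customary 10 minutes with 50 µM biotin can produce no detectable signal in them. Expect to need roughly ten times the concentration and ten to a hundred times the duration. The cells' own carboxylases may compete for biotin, although this explanation is unproven.

First, verify the construct in a cell line with the customary pulse. If it works there and is expressed in the T cells, a blank T cell blot points toward the labeling conditions.

Second, transduce about 20% of the cells to limit overexpression, and sort for the reporter. Maintain them in normal medium, because biotin deprivation can cause stress and inflammatory signaling.

Third, and most important, take **500 µM biotin for 16 hours at 37°C** as the starting condition. An aqueous stock avoids the 1% DMSO that a 50 mM stock would contribute. Wash extensively before lysis, as residual biotin competes for the beads.

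Fourth, run a pilot crossing 50 and 500 µM with 2 and 16 hours. Include untransduced cells and a size-matched inert fusion, such as GFP–UltraID, all equally activated and each with and without supplementation. Select the least biotin and time that give signal clearly above the unsupplemented lane and a pattern different from the control fusion. Viability, CD69 and cytokine production should be unchanged.

Fifth, scale up. Overnight labeling pools neighbors over the entire incubation, so to follow activation, label separate cultures in successive windows of 2 to 3 hours and measure total lysates alongside. APEX is a risky shortcut, since its peroxide step can kill these cells.

Finally, confirm enrichment of known partners and repeat the screen. These settings have a narrow evidence base, and other ligases or primary cell types require their own titration.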